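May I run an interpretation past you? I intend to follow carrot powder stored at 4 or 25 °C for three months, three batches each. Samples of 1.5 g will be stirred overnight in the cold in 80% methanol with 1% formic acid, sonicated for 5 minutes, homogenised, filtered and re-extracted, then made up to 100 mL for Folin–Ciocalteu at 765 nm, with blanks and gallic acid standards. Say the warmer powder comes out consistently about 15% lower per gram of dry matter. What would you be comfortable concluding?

I'd be comfortable concluding that three months at 25 °C leaves the powder with about 15% less extractable Folin-reactive material than storage at 4 °C. I'd report that as lower total phenolic content by Folin–Ciocalteu, in gallic acid equivalents per gram of dry matter, with the usual understanding that the reagent also responds to other reductants, such as ascorbate.

The step I pause over is the overnight stir, since extraction time can affect both how much comes out and how much degrades. Could that create your difference? It might if one set had a short extraction and the other a long one, but yours all get the same treatment, and a shared proportional loss would cancel in the comparison. Cold, acidified methanol is also gentle on phenolics, and sonicating, homogenising and re-extracting leave little room for one powder simply to extract more slowly. So I wouldn't change the extraction.

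Beyond that, expressing the results on dry matter takes care of any difference in moisture uptake, and a consistent 15% gap across three batches is well above the few percent of scatter I'd roughly expect from a carefully run assay. The direction makes sense too, because oxidation proceeds faster in warmer storage. Give the batch values and the mean difference with its confidence interval, and you can say that refrigeration preserved the powder's measured phenolic content better over those three months.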